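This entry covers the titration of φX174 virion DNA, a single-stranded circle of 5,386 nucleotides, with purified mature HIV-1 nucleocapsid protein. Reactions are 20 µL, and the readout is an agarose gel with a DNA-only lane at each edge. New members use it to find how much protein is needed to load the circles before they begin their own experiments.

A long single-stranded circle can migrate faster with nucleocapsid bound than without it. The protein bridges distant segments, and the shrinkage outweighs the extra mass and neutralized charge. If you wait for DNA to stick in the well, you will measure a later event, the fusion of particles into aggregates.

1. Use 20 ng of DNA per reaction, giving 1 ng/µL. Absolute concentration is critical, because one protein-to-DNA ratio can give a fast band when dilute and a smear when concentrated.
2. Multiply ng/µL by three to estimate µM nucleotides. Here that gives 3 µM, so try 0, 0.05, 0.1, 0.2, 0.3, 0.375 and 0.6 µM protein. These bracket maximal compaction at one protein per 8–10 nucleotides.
3. Include 100 mM NaCl and 1 mM magnesium at pH 7.4, since lowering the salt or omitting magnesium promotes aggregation.
4. Incubate at 37 °C for 30 minutes. Chilling delays compaction, while waiting longer allows more fusion.
5. Separate on 25 cm of 1% agarose in 0.5× TBE for 17–18 hours at 3 V/cm. Stain afterwards so that dye cannot affect migration.
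6. Inspect the controls for linear DNA. It aggregates more readily, and its band could be mistaken for a complex.
7. Read both sides of the free circle. Progressive acceleration indicates binding with compaction, retardation suggests coating alone, and trailing or trapped material suggests aggregation. Judge an unmoved band against the whole series, since it shows only that no shift was detected.
8. Take the fastest discrete band as your near-saturated working point, because further protein brings smearing.
9. Verify it in two ways. Diluting protein and DNA together should favour that band over the smear, and atomic force microscopy or light scattering should show compact individual particles. Particle size will not predict migration distance, so measure that on your gel.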